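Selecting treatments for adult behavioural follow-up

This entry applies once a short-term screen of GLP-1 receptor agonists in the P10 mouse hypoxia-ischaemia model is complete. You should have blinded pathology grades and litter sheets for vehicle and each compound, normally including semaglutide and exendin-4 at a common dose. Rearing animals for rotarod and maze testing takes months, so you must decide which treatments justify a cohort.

The usual practice is to drop whatever failed the screen, but this can discard a useful drug given at a harmful dose. Unlike exendin-4, semaglutide at 0.5 µg/g can leave injured pups hypoglycaemic for at least a day, apparently offsetting its protection.

1. Profile glucose in every injured group predose and at 30 minutes, 2 hours and 24 hours, because healthy pups can give false reassurance.
2. List deaths and survivor grades separately, because pooled averages conceal toxicity.
3. Treat falls with 2 mg/g oral glucose and retest, because one feed may be insufficient.
4. Titrate each compound, trying single semaglutide injections across 0.1–0.5 µg/g, because it acts for a long time.
5. Run vehicle, screening dose and reduced dose with and without glucose, to distinguish the two changes.
6. Log temperatures after reunion with the dam, because cooling can exaggerate benefit.
7. Advance protective regimens with normal glucose and no excess deaths, because neonatal hypoglycaemia can itself affect later behaviour.

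These doses are provisional, resting on one strain. If glucose is unaffected, investigate exposure, timing and power.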